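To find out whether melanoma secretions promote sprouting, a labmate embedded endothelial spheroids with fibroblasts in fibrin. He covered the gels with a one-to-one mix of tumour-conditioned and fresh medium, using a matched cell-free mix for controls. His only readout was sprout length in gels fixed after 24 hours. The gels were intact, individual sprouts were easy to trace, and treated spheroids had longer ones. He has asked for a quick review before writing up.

The one-to-one mix is appropriate. Cutting conditioned medium to about one-third matters when self-assembled vessels must carry flow after roughly a week, because stronger doses drive continued growth that deforms the network and makes perfusion unreliable. These gels are fixed after one day, and nothing ever has to flow through the sprouts. Extra sprouting is simply the response being measured. He should keep the dose, sum the sprout lengths for each spheroid with the group labels hidden, and compare treatment with control across independent experiments as usual.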